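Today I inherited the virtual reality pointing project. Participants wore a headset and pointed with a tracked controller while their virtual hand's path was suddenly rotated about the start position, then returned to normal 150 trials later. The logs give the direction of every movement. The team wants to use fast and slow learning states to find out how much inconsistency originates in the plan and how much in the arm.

Most people would start with fixed variances, but that risks blaming the arm for planning noise that grows with the fast state, x_f. I'll fit fast planning variance as s² + κ²x_f² in a Kalman filter, then challenge it with constant noise and error-dependent execution noise. Support for scaling is modest, and AIC may be indecisive. I'll subtract noise-free trajectories and plot lag-one autocovariance over 21-trial windows beside each model's simulations. A rise after rotation suggests persisting planning deviations, whereas a fall suggests execution errors being corrected.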